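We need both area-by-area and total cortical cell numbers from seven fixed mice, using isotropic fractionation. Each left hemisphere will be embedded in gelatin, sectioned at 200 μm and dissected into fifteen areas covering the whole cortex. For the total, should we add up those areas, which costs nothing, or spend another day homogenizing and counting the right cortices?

A sum of parts equals the whole only if nothing disappears while the parts are being made. With many small pieces, individually unnoticeable losses can become considerable.

Your fifteen areas involve exactly that much handling, so adding them would probably understate the total, and the areas would be low as well. After sectioning and microdissection, the gap can be 25-30% even without washes, probably from repeated cutting and transfer.

Spend the extra day. Dissect each right cortex whole, matching the left side's borders and white matter, and use its count as your per-hemisphere total. Then divide it by that mouse's regional sum, expecting roughly 1.4, and multiply the mouse's fifteen counts by the result before averaging. Report the raw values and factors too, noting that you assume symmetric hemispheres and equal proportional loss.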